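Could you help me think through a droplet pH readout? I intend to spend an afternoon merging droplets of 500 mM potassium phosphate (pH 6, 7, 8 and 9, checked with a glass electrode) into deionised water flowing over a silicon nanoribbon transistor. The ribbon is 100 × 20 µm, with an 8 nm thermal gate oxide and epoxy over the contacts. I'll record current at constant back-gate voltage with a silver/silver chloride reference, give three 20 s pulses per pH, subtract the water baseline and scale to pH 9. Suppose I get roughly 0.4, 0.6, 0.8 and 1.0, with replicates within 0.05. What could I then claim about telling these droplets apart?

Let's start with what the ribbon sees. As pH rises, silanol groups on the oxide lose protons, the surface becomes more negative and the channel current shifts. An ordered response from pH 6 to 9 is what we'd expect, and here neighbouring levels sit 0.2 apart, about four times the replicate spread.

Could drift draw that staircase for us? Oxide transistors do wander over hours in liquid, but each pulse lasts 20 s and we subtract the water baseline. To fake one step, the baseline would have to move by a fifth of our largest signal within a pulse, or the gain would have to change by tens of percent between buffers. The first would be obvious in the trace, and the second is unlikely with a thermal oxide and sealed contacts over one afternoon. Using the water just before each pulse as its baseline leaves little to worry about.

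Next, we change salt as well as pH. Going from deionised water to 500 mM phosphate alters screening and the potential at the reference, so every pulse carries an offset. That offset is largely shared, however. Potassium rises by less than twofold across our buffers, and hardly at all from pH 8 to 9, where both are nearly all dibasic phosphate. If salt were making the staircase, that last step would almost vanish, yet it is as large as the others.

So, with those results, we could claim that the device reproducibly distinguishes these four droplets, resolving one-unit pH steps from 6 to 9 in 500 mM potassium phosphate with an approximately linear response. The slope is about 0.2 normalised units per pH unit, so the replicate spread corresponds to roughly a quarter of a pH unit. That scale belongs to this buffer and water baseline, and other sample types would need their own calibration.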